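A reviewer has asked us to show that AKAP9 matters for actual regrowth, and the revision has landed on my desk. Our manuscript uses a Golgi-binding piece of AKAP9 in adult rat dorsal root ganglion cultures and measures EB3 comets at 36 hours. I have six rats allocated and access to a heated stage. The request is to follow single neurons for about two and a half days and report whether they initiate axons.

It is tempting to keep our construct and simply film for longer. But the fragment undermines survival over that span, so I could hand the reviewer an impressive absence of axons caused by sick cells. The comet experiments fall within its usable period and can stay as our evidence about the Golgi pool.

The new figure needs a fluorescently marked knockout. Can it act before the axons emerge? In these neurons it can block initiation if introduced straight after dissociation, although I should not claim that the protein is gone at 24 hours.

Each reaction takes roughly one rat's cells, so I will assign three animals to an AKAP9 guide and three to a non-targeting guide. All receive BFP-marked Cas9 and membrane GFP, with no more than 2 µg of DNA altogether. Guides need local validation, so extra coverslips get AKAP9 and GM130 staining at 48 hours.

Then I will take frames every 20 minutes between 24 and 64 hours. A blinded colleague will score first sustained axons in viable blue cells that began bare. Cell loss and pre-existing axons will be listed separately, and I will only claim a block if survival is comparable.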